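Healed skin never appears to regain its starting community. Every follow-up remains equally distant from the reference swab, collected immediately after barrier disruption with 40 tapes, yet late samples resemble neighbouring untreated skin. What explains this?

Your reference is almost certainly the problem. Bacteria live mainly in the outer layers and can be undetectable by about 15 tapes, so a swab after 40 probably reflects mostly contaminants. Healing skin wouldn't be expected to return to that, and its resemblance to neighbouring skin suggests it has recovered.

Reanalyse using the untreated neighbour as the reference, ideally from the same visit. The distance should fall over time towards that between two intact sites on the same person. Also compare the post-strip swabs with your blanks, using 16S qPCR if possible. If they look alike, leave those profiles out.

Next time, take baselines from separate patches, one unstripped and one after about 10 tapes, since recovering flora may resemble deeper layers. Usable depth varies between sites and labs, so confirm by qPCR that yours exceeds blanks. Swab an unsampled wound patch and an intact control site at every visit.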